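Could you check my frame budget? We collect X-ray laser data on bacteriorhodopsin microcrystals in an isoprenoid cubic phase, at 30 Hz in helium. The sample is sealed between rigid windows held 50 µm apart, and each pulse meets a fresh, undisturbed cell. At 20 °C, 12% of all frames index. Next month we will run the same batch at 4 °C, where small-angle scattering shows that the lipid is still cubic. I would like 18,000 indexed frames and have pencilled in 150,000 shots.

The normal approach is to divide the target by the warm indexed yield, and it goes wrong when cooling alters how much sample the beam crosses. That can happen with a freely extruded cubic phase. The cold material stiffens, widens and collects in lumps where it used to break away under the pulses, so hits may roughly double while overlaps reduce the share that index.

Your sample, however, sits between windows at a fixed spacing. There is no stream to swell or accumulate, and the path is 50 µm at either temperature. With the same batch, the mean number of crystals per shot should be the same too.

Go ahead with your calculation: 18,000 divided by 0.12 is 150,000 shots, or about 83 minutes at 30 Hz. Divide the shots by the usable cells per holder to find how many holders to fill, then add your customary allowance for exchanges and spares. Keep the crystal loading as it is.

Watch the indexed count on the first holder, as you would in any session. You need no thickness correction, and you should not count on extra hits from cooling.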